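Dim fluorescence from dye-labelled silica particles suggests that few particles are present. Yet coating them with the polymer PEG-PEI can darken them severely with none missing, possibly by acidifying the dye's surroundings. Each formulation needs its own standards.

Cell biologists meet the reverse when they wash out an inhibitor of ACAT, an enzyme that attaches fatty acids to cholesterol. Cholesterol piles up nearby during inhibition, and the ensuing burst of product exaggerates the enzyme's recovery. In both cases, the treatment changes how much signal a given quantity yields.

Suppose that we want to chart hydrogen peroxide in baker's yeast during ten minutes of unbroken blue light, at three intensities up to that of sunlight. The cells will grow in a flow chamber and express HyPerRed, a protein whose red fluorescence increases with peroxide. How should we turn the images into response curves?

Again the treatment has access to the reporter, so signal and quantity can part company. Like the coating, the light dims the fluorescent molecule, in this case by bleaching it. After a plateau of roughly two minutes, traces slope downward, most steeply under the strongest light. The cells making the most peroxide would seem to make the least.

Because bleaching accumulates, no single calibration factor will serve. Record yeast carrying C199S, a version of the sensor blind to peroxide, under identical settings. Express each cell's brightness relative to its pre-light value, then divide sensor values by the C199S average at every intensity and time point. Peroxide appears as slower fading, which this division turns into a rising curve.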